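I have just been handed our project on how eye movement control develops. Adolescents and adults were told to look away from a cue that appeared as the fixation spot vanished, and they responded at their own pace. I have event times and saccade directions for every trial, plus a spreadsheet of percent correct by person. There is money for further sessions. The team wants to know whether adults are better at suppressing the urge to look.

A quick test on that spreadsheet would credit any adult advantage to suppression, even if adults merely waited longer or forgot the rule less often.

I need accuracy plotted against the interval from cue to saccade, per person, in sliding 20–40 ms bins. In unhurried tasks like ours, reflex-like errors often arrive at 160–250 ms, so I cannot call them lapses just because they seem late. I will estimate lapses only where each group's curve has flattened.

We probably have too few early responses to measure anything else, so that is where the money should go. I will make the spot's disappearance the command to move, present the cue a random 0–350 ms later, and require a saccade within 450 ms of the command. Guesses stay in because they establish chance. That means several thousand trials each, after practice has stabilized performance.

Under this pressure, I expect accuracy to sink below half near 100 ms. I will compare that dip between ages and, above all, the time of recovery to 75%. Other labs' results are mixed, so I must check the shape in a pilot first.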